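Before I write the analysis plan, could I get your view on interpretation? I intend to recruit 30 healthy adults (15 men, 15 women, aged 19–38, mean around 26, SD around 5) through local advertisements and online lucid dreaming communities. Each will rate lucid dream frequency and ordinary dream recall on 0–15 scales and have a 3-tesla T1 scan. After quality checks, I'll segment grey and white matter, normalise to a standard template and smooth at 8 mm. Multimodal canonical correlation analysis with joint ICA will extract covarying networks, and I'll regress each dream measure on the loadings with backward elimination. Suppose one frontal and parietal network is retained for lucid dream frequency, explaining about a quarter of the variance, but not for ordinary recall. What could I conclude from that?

The obvious reading is that frontoparietal structure tracks how often people report lucid dreams. Could age produce that, since grey matter and dream frequency can both decline with it? To generate a correlation of 0.5 alone, age would need to correlate at roughly 0.7 with each. Most of your participants will be in their twenties, where structural change is modest and age predicts lucid dreaming only weakly, so that is implausible.

The reading therefore holds as an exploratory association, with the variance explained probably optimistic after selection in 30 people. You could report that this network covaries with lucid dream frequency, with no association detected for ordinary recall.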